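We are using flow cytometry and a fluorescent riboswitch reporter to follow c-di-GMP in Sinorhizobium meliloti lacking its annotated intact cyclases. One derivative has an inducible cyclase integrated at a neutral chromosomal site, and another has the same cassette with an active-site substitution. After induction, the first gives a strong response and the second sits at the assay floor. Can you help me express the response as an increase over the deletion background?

First build a derivative with an empty cassette at the same site. That is your equivalent of an empty vector, and it supplies the background. The substituted protein cannot do so, because expressing a dead cyclase can lower a substantial existing pool beneath detection, whichever instrument reads it.

Run all three derivatives and an empty-cassette wild type with identical reporter, inducer, selection and growth phase. Using the median signal from each independent culture, calculate active minus empty for the increase you want. Inactive minus empty measures the dead protein's effect. Active minus inactive tests the need for catalysis but may exaggerate the increase. Treat readings at the floor as upper bounds on c-di-GMP.

If the empty-cassette deletion strain gives signal, it may retain a real source. Inspect cyclase pseudogenes for complete catalytic domains after the disruption, test candidates by expression, and confirm their contribution by deletion.

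These effects rest on little evidence and are not seen consistently, so check your strains at several times and confirm their ranking by LC-MS/MS.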